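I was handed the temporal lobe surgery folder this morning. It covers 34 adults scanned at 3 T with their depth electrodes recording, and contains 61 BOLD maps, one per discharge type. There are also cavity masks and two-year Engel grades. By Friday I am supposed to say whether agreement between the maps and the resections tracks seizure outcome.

If I rushed and counted every spared maximum as a predicted failure, I would be too pessimistic. Patients often do well when a lesser cluster is removed, perhaps because electrode artefact weakened the activation that mattered. So I need to ask whether any significant cluster was resected.

I'll threshold positive responses at z > 3.1, cluster P < 0.01, and retain maps whose top two cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. That should leave around thirty.

My Fisher's exact test of Engel I–II against III–IV gets just two groups: maps with the maximum's peak inside the cavity, and maps with no cluster resected.

Two other groups get their own rows, marked indeterminate. One has the peak outside but within 2 cm, with its cluster overlapping. The other has the main cluster untouched and another removed. I mustn't call that favourable either.

This rests on little evidence, and labs disagree, so I'll check it by pooling as a sensitivity analysis, varying thresholds, and seeing whether resected secondary clusters sit beside contacts.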